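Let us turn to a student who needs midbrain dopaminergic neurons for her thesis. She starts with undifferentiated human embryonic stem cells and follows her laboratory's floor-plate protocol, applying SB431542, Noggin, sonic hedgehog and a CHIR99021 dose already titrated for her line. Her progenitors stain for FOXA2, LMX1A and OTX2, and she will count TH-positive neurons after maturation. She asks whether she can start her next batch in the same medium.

She can. You may remember that CHIR99021 and SMAD inhibitors are best omitted, and B27/Neurobasal used, when transcription factors directly convert human glial progenitors into TH neurons. But look at what she plated. Her cells are pluripotent, and the signals in the medium are what tell them which tissue to become. SMAD inhibition makes them neural, while CHIR99021 and sonic hedgehog steer them toward ventral midbrain. Taking those away would remove the patterning she depends on. She should repeat her established protocol and check her markers as she normally does.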